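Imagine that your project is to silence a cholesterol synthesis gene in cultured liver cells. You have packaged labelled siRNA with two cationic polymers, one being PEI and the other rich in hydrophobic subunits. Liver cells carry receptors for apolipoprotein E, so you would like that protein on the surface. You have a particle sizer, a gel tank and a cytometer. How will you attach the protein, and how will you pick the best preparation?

Many of you would borrow the polysorbate 80 precoat used on solid nanoparticles. Your sizer might approve, and your gel might show extra ApoE, yet the cells could take up almost nothing. With polyplexes, skip the surfactant. Simply add ApoE, initially at 12.5 µg/mL, and allow an hour at room temperature. Anticipate a marginal improvement for PEI and a bigger one for the hydrophobic carrier. That expectation rests on limited evidence from glioma cells, so pick your winner by knockdown and by trypan-quenched cytometry, always alongside uncoated particles.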